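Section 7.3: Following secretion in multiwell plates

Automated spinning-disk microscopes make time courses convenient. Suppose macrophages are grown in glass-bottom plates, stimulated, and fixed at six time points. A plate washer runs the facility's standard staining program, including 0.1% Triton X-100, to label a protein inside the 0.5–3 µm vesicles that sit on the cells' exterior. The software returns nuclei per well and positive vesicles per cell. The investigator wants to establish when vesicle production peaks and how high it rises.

A curve plotted straight from this output would probably understate the peak and might miss it altogether. Large vesicles stay fragile after fixation, and as little as 0.01% SDS with 0.004% Triton can dislodge them. Steady nuclear counts offer no reassurance, since the cells remain behind. Replace the washer program with the following manual procedure, in which the detergent concentration matters most.

1. Fix new plates for 45 minutes at 37 °C with 4% paraformaldehyde in PBS. Rinse gently and count vesicles per cell in transmitted light.
2. Combine 9.79 mL of PBS, 150 µL of 0.1% SDS and 60 µL of 0.1% Triton X-100, giving 0.0015% SDS and 0.0006% Triton.
3. Apply this for 8 minutes at room temperature, timing every well alike.
4. Wash once by running PBS slowly down the wall, without shaking.
5. Block in 5% serum, then give the primary and secondary antibodies an hour each. Omit detergent from these solutions and their washes.
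6. Acquire z-stacks and count vesicles above 0.5 µm, rejecting any with DAPI-positive nuclear fragments.
7. Repeat the transmitted-light count and divide it by the first to estimate retention.

Even this procedure can cost about half the vesicles, so each point on the curve is a minimum. Plot the fraction of cells bearing vesicles too, because cells do not secrete in step.

The recipe has limited support, from one macrophage line and one marker, and antibodies may not enter every vesicle. Use spare wells to confirm that internal signal exceeds isotype and no-detergent controls. If it does not, increase the detergents slightly, remembering that a mixture only about seven times stronger causes detachment.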